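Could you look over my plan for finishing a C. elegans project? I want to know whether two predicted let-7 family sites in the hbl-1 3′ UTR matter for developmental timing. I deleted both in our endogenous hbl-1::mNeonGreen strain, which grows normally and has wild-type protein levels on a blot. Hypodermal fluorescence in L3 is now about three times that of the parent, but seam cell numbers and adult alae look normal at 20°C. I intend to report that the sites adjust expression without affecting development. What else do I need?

You need the same deletion in untagged worms. The fusion has enough activity for ordinary development, and the blot shows normal abundance, but neither check shows full activity. If mNeonGreen weakens HBL-1 slightly, a threefold excess could stay below the threshold for a defect that native protein would cross.

1. Inject untagged wild type with the same guides and repair template. Crossing cannot practically separate your deletion from the adjacent tag. Keep both unedited parents as controls.

2. Make the single deletions in both backgrounds too, since the sites may be redundant. Leave the remaining UTR intact, because it may contain positive elements.

3. Measure expression in the tagged lines. Divide background-subtracted mutant fluorescence by background-subtracted parent fluorescence, matching stage and cell type. Confirm by RT-qPCR that each edit changes the mRNA similarly in both backgrounds.

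4. Pilot 15°C, 20°C and 25°C, and then fix your scoring conditions.

5. Count seam cells and grade alae in all lines side by side. Draw your developmental conclusion from the untagged animals. Similar derepression with milder defects in tagged animals points to interference by the tag.

6. Measure a direct HBL-1 target in the two parents. Weaker regulation in the tagged parent would support reduced activity.

7. Before calling a site dispensable, remove a parallel repressor of hbl-1 and compare the combination with that mutant alone. If it is lethal, maintain it with a rescuing array and score progeny that lose the array. Do not use such a severe genotype to validate the tag, because a huge excess can push even weakened protein past the threshold.

The evidence for this masking comes from one protein with one tag, so your fusion may be fine. If an allele with moderate defects behaves alike in both backgrounds, you can use the tagged strain for later phenotyping.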